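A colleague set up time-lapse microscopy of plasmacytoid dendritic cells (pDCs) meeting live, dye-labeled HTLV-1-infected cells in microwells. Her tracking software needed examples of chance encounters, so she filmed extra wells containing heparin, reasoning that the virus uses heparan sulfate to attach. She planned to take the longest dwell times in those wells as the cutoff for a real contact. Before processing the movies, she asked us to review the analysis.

That cutoff would probably discard real contacts, because the heparin wells may contain the most adhesion. Virus on intact infected cells is embedded in a surface matrix, where it is probably protected from competition. Heparin's long, charged chains may instead link that matrix to pDCs, so the prediction is more pairs and more interferon.

She should define contacts independently of those wells and inspect the images with treatment labels hidden. At 4–5 hours, she should calculate conjugates / (conjugates + single pDCs + single infected cells), holding donor, infected line and input ratio constant. Matched wells should provide interferon at 20–24 hours. The envelope's receptor-binding domain is the appropriate control for inhibiting viral binding and sensing.

A soluble TLR7 agonist, given with and without heparin, will reveal any change in pDC responsiveness. If that response holds steady while pairs and interferon rise, adhesion is supported. Transmission needs its own assay and may not move. Because the evidence is sparse and bridging unproven, she should titrate heparin to check the effect.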